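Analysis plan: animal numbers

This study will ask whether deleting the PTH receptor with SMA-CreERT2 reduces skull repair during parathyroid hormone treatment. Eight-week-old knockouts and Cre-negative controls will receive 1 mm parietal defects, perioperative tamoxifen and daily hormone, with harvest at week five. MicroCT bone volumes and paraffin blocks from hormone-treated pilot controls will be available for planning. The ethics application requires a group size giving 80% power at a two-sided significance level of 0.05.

New bone in these defects arises at three sites, roughly 60% dural, 30% leading edge and 10% outer surface. Our driver largely misses the first, and pooled microCT can overlook losses at the others. We will therefore trace each site separately in pilot and study sections, making edge and outer areas the primary outcomes.

For each, mice per group ≈ 2(2.24 + 0.84)²s²/d², where s is that site's pilot standard deviation and d its smallest meaningful loss. This splits 0.05 between two tests. We will request the larger number, rounded up.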